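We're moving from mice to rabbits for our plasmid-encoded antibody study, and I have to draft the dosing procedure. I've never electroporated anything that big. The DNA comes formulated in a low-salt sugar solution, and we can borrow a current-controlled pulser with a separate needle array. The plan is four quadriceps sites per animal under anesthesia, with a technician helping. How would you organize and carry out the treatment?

I'd pilot two or three rabbits first, and inject and immediately pulse each site before starting the next. That keeps the array over the DNA and makes use of the low-salt vehicle, which strengthens the field at a fixed current by raising local resistance. In mouse muscle that advantage starts fading within a minute and can be gone by five, so waiting costs expression. It may last longer with larger volumes in rabbits.

Confirm that the array and pulser are compatible, and ask the owner for a rabbit program. Otherwise, a reasonable start for an array about 1 cm across is three 50 ms pulses at 0.5 A, one second apart. Try 0.5 mL per site at 1 mg/mL, giving 2 mg per animal, and check that the formulation is isotonic and low in endotoxin.

Agree on anesthesia with your vet, typically ketamine and medetomidine followed by isoflurane, with buprenorphine, warming and pulse oximetry. Take baseline serum, clip and disinfect both thighs, and mark two sites on each, about 3 cm apart. Prefill four syringes. Have the technician monitor the rabbit, ready the pulser before each injection and keep records while you dose.

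Inject slowly, about 1 cm deep and clear of the femur, then withdraw the needle, center the array on the puncture and pulse at once, keeping the interval consistent. Missing the depot is the main risk in a big muscle, so fit a depth stop to the injection needle. If the array has central access, insert it first and inject through that. Secure the leg against the kick, keeping hands clear of the needles.

Record the delay, delivered current and voltage at every site. In the pilot, compare resistance (voltage divided by current) with an uninjected site. If it's no higher after injection, check timing, placement and leakage. Low salt can push the pulser to its voltage limit, so if current falls short, check needle contact, then try a smaller volume or narrower array.

Check gait and sites daily for three days, and collect serum on days 3, 7, 14, 21 and 28. Save some for anti-drug antibodies, which often clear a non-rabbit antibody from around the second week.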